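Calipers are meant to tell researchers how large a mouse's tumour is before treatment begins. In the cheek, however, a small tumour is embedded in muscle, which gets measured with it. Starting volumes are inflated, and taking more readings merely makes the wrong figure more precise.

Biochemists gauge the yeast enzyme complex I by how fast it uses up NADH. Preparations can contain a second NADH-consuming enzyme, so rates run high. Its amount varies between preparations, which defeats any fixed deduction. Both methods report a sum as though it were one of its terms.

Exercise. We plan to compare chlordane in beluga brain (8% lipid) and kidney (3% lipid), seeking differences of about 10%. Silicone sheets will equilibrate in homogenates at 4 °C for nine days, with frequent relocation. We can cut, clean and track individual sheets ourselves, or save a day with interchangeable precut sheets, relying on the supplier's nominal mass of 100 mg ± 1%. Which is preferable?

Solution. Either way, one extract is taken to represent one phase, and a second phase would make the estimate too large. Here absorbed lipid, loaded with chlordane, takes the place of the muscle or the extra enzyme. As with that enzyme, its amount varies, so we might report an organ difference that is only a difference in lipid uptake.

Track individual sheets. Uptake can differ twofold or more between organs, and lipid content does not predict it. Provisional figures are 0.3 mg per sheet in brain and 0.6 mg in the leaner kidney, both smaller than the supplier's tolerance.

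Weigh each sheet on a microbalance before exposure, and again after wiping, rinsing with water and drying. Calculate C = A/[m(1 + Kf)] from its blank-corrected chlordane amount A, initial mass m and fractional gain f. With a fallback lipid/silicone partition coefficient K of 23, the gains above give divisors of 1.07 and 1.14, but use each sheet's measured value.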